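Picture a metal probe buzzing in a millilitre of ice-cold bacteria. We are breaking them open for an extract that makes protein. Double the optimal energy, and the extract works less well, possibly because we have liberated material that interferes.

Now take subtractive hybridization, which picks out sequences more plentiful in one sample than another. Let the first annealing run longer and the selection sharpens, but you use up the single strands that the second annealing requires. You can end with nothing to amplify. Each method has a dial that helps only so far.

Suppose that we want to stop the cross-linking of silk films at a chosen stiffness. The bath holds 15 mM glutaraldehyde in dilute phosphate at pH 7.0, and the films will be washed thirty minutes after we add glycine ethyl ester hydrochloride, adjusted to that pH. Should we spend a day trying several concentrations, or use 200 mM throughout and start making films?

The second option turns a dial high without checking the middle. Our dial is quencher concentration, and our useful output is aldehyde captured before the wash. Go too far, and the films could overshoot their target stiffness. We can't borrow a mechanism from those examples, but notice that this amine arrives with chloride.

With lysine hydrochloride, colour comes fastest near 50 mM, and 200 mM loses even to 20 mM, probably because salt slows the reaction. For our amine that is only a suspicion, so spend the day. Try 20, 50, 100, 150 and 200 mM, and add 150 mM NaCl to a second 50 mM sample to ask whether salt matters. Measure remaining aldehyde through the first half hour, since equal final conversions can hide unequal speeds. Take the fastest dose, and check that stiffness stays put after washing.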